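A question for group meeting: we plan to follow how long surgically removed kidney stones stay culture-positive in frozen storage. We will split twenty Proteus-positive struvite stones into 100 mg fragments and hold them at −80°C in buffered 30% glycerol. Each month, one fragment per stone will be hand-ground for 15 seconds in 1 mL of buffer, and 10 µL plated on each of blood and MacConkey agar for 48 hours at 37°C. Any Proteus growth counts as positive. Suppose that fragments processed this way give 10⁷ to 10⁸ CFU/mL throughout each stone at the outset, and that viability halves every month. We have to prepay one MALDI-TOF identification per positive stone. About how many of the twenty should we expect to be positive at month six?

Let's start with what reaches a plate. At 10⁷ to 10⁸ CFU/mL, 10 µL carries 10⁵ to 10⁶ CFU. Six halvings divide that by 64, leaving about 1,600 to 16,000 per plate at month six. We need only one colony on either plate, so even the weakest stone is more than a thousandfold above the threshold.

Now we should ask what could use up that margin. Fifteen seconds of hand grinding may release only some of the bacteria, but our starting counts come from fragments processed the same way, so that loss is already included. Patchy colonisation could give us a sterile fragment in real stones, but we have stipulated these counts throughout each one. Each fragment is used once, so there is no need for repeated thawing.

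What about an initial freezing loss that the monthly rate leaves out? With two plates, our weakest stone delivers about 3,000 CFU, and the chance of a blank result reaches 5% only when that average falls to three. We would need an extra thousandfold kill. Even an assumed tenfold loss leaves hundreds of colonies, and 30% glycerol at −80°C gives us no reason to expect anything near a thousandfold. Put another way, viability would have to halve about every eleven days instead of every month.

We might also worry about recognising the growth. Proteus swarms on blood agar, but that would spoil a colony count without spoiling a positive call, and MacConkey agar usually restrains swarming enough to pick a colony for identification. On the stated decay rate, we would not expect negatives to start appearing until around month sixteen.

We should therefore expect all twenty stones to be positive at month six and prepay twenty identifications for that time point. Given the starting counts and decay rate we have supposed, we can be very confident of that.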